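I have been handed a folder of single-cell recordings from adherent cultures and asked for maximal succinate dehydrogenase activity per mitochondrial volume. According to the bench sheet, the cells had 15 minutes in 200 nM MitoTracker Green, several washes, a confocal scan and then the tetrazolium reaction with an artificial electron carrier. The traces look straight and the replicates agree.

My concern is that the dye went on first. That loading can reduce activity despite the washes and carrier, so these tidy slopes are probably low. I have no established correction to apply, and the evidence across cell types is thin. I'll assay unstained sister cultures to learn the native rate and the shortfall. For paired values, I'll repeat with matrix-targeted GFP, which should leave activity intact, checking imaged cells against unlabelled ones at 20–30 per group. I'll remeasure volumes too, since GFP tends to give higher densities than MitoTracker.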